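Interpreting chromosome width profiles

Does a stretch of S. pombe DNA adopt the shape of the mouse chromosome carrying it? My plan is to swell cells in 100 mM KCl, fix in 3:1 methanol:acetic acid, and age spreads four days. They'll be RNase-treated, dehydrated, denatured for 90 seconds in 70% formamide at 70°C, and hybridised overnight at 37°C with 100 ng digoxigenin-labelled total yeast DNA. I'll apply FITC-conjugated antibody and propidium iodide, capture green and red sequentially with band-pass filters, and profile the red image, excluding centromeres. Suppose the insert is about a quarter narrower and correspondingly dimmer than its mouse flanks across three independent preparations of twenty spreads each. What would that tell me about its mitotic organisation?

I first wonder whether detecting the insert could create the constriction, since only that region receives probe and antibody. KCl swelling, acid fixation, ageing, dehydration and hot formamide all alter chromosome dimensions, but the insert and its flanks experience them together. By the time the probe arrives, the chromatin is fixed and dried onto glass, and I see little reason for short annealing fragments to pull it inward by a quarter. Any extra duplex should bind more propidium, and any FITC leaking through the red filter would also brighten the insert. Both would tend to conceal the difference. Antibody bound at scattered labels is unlikely to exclude that much of a small dye.

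Next I consider whether the shared treatments make yeast DNA stain less well. RNase removes the competing RNA signal, and propidium has little base preference. The somewhat more AT-rich yeast DNA melts more easily, but these conditions should denature both it and the mouse arms. Rapidly reannealing satellite DNA could give a misleadingly bright reference, but excluding centromeres removes most of that.

Finally, a dimmer region can look narrower if its edges are defined by a fixed brightness threshold. I would use the width at half of each profile's own maximum, which does not change with a simple reduction in staining.

I would read the result as a real local difference in mitotic organisation: the insert does not simply adopt the shape of its host chromosome, but forms a thinner segment with less DNA per unit length. A given amount of its DNA therefore occupies more of the chromosome axis. That is compatible with shorter chromatin loops, although these images would not establish loop size, packing density per volume, dimensions in living cells, or whether sequence or acquired chromatin state is responsible.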